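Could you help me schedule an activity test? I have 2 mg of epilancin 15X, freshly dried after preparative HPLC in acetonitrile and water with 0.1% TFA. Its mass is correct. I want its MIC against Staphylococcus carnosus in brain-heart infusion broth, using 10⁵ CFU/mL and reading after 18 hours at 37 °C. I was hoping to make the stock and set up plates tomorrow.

Postpone the plates by four to five days. Your dried peptide still carries trifluoroacetate, which can markedly raise its MIC even at concentrations the bacteria tolerate. Replace it with chloride by dissolving the sample in 6 mL of 2 mM HCl, freezing in liquid nitrogen and lyophilizing overnight to dryness. Do this at least three times before making your stock in sterile water. Measure that stock's concentration, then test twofold dilutions from 20 to 0.01 µM. Expect an MIC of roughly 0.16 µM, and check the exchange first if yours is far higher.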